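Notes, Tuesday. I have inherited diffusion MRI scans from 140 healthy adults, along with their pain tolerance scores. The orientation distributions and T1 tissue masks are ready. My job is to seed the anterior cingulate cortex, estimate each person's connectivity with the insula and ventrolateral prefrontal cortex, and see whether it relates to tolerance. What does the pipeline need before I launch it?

I can't assume zeros mean no connection. These lateral fibers cross large anterior–posterior bundles that dominate the orientation distributions and divert even probabilistic streamlines. I'll track normally first. If the routes are scarce and those orientations dominate, I'll align everyone and compute the across-participant standard deviation for each voxel and direction. Within that deep frontal crossing only, I'll retrack on amplitude divided by standard deviation, which favors weak but consistent orientations. Evidence is limited, and multi-tissue deconvolution is untested, so I'll check against tracer anatomy and report both versions.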